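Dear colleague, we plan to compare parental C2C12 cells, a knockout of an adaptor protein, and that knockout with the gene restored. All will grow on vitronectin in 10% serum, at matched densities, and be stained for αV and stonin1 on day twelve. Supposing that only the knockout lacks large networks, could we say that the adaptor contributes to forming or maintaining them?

Most reviewers would ask about off-target editing, which your restored line addresses. I also checked whether you were trusting a known ligand to deliver a large structure promptly, since a slow assembly sampled early looks like a failed one. That happens with αVβ5 networks in the first few days on vitronectin, and is why short experiments use fibrillar collagen I, which gives them in one to three days.

The trap needs an early endpoint, though. Networks appear on vitronectin by about day ten, and you will wait twelve. So yes, that outcome would support your conclusion under these conditions. Go ahead with the coating as planned, and compare network area across independent cultures using your αV and stonin1 outlines, which include the large clathrin-free portion.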